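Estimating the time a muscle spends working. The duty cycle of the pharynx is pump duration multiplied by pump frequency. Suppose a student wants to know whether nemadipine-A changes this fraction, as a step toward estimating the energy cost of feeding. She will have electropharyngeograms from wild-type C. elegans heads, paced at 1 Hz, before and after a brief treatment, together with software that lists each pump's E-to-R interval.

With frequency fixed, any change in duty cycle rests entirely on duration, and her interval ends before the terminal bulb repolarizes. Nemadipine-A lengthens filmed contractions in paced worms, yet E-to-R in briefly treated heads can stay flat. Limited evidence favors measuring to the later r spike. Because findings differ among laboratories, she should score both intervals on the same pumps, leaving unclear r spikes missing. If R-to-r changes, she should calculate duty cycle from E-to-r too. If neither interval changes, she should strengthen or prolong treatment before assuming an unchanged cost.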